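Injecting the signalling protein LIF is meant to rescue embryo implantation in mice with deficient uterine glands. If the mice also respond weakly to progesterone, the uterus can become receptive late. A dose on the normal day then fails, although a later one can work.

Suppressing the protein DPP6 in cultured cerebellar neurons changes their resting conductance. Recordings made after one week understate the change, probably because the cells are immature, so an effective treatment can look useless. In both cases, an early observation mistakes "not yet" for "never".

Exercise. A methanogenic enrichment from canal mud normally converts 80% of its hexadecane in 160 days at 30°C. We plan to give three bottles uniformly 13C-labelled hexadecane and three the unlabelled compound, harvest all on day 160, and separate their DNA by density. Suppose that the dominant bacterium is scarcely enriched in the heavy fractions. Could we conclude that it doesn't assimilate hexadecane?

Solution. The date comes from one condition and is applied to another, so anything merely slower will be scored as incapable. Day 160 corresponds to the injection day or the recording day, and sparse heavy DNA to the missing response. We could wrongly dismiss a real degrader, so the conclusion doesn't follow.

Ordinary carbon isotope effects are only a few percent, yet methanogenic cultures can consume fully labelled hexadecane one to two months late. The reason is unknown. Since the delay affects the labelled treatment, simply postponing everything would still compare different growth stages.

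Monitor methane, subtract that from substrate-free controls, and divide by the theoretical 12.25 moles per mole of hexadecane. Harvest each treatment at 80%, allowing up to 320 days. If monitoring is impossible, take unlabelled bottles near days 145, 160 and 185, and labelled ones near days 170, 225 and 270. Measure conversion before extraction, and compare the closest pairs.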